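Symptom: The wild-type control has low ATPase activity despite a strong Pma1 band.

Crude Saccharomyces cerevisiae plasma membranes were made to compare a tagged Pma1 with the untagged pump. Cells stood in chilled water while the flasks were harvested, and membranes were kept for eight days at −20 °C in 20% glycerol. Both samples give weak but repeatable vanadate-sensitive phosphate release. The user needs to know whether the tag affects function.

Cause: Pma1 can be plentiful on a gel while contributing no measurable activity. An hour without glucose takes away about four-fifths of its activity, and frozen storage alone roughly halves it, even in glycerol. After both, everything that vanadate inhibits may be oligomycin-sensitive background, which persists despite azide, nitrate and molybdate.

Remedy: Grow new cultures, harvest without the wait in water and run the assay on the day you make the membranes. This change matters most, because no calculation restores lost signal.

Measure parallel rates without inhibitor (T), with 400 µM vanadate (V) and with 40 µM oligomycin (O). Pma1 activity is (T − V) − (T − O), unless the strain carries an oligomycin-resistant transporter variant. Test the old samples beside a fresh, unstarved control, and record any corrected value within replicate scatter as undetectable. Extending the incubation also builds up background.

Limits: These loss estimates rest on narrow evidence from crude membranes stored at −20 °C and assayed at pH 7.5. Split a preparation and assay it fresh and thawed to learn your own loss.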